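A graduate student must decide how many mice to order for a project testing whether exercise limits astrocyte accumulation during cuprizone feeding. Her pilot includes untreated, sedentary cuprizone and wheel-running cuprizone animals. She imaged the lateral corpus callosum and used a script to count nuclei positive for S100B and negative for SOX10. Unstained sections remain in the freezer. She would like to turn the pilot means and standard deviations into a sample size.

Question 1. Her fields are lateral and her marker is S100B. Why does that pairing matter for the animal order?

Answer. In this part of the tract, something like one astrocyte in three may lack S100B, although very few GFAP-positive cells lack it at the demyelinating midline. Rejecting SOX10-positive cells removes oligodendroglia but adds back nothing. If exercise changes the proportion expressing S100B, the pilot could exaggerate or conceal the effect, and she would size the project around the wrong difference.

Question 2. How should she decide which stain to base the calculation on?

Answer. She should label frozen spares from all three groups for GFAP, S100B, SOX10 and DAPI, then image at one fixed distance from the midline. She sorts SOX10-negative cells into GFAP only (G), S100B only (S) and both (B), and calculates two fractions per group:

S100B coverage = (S+B)/(G+S+B)

GFAP coverage = (G+B)/(G+S+B)

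The better marker has high coverage that varies little between groups. GFAP is the likely choice in demyelinated lateral tissue, while ALDH1L1 is an option if validated there. Both fractions are upper bounds, because cells with neither protein are unseen. The rough figure of one in three rests on limited evidence and cannot substitute for this measurement.

Question 3. If GFAP is chosen, how does she reach a sample size?

Answer. GFAP leaves nuclei unstained, so she segments them in three dimensions and scores a surrounding shell. She accepts only signal joined to a cell body or its emerging processes, since fibers also brush past unrelated nuclei. She checks every group against blinded manual counts and counts by eye if the script fails. She then recomputes per-mouse densities and uses their standard deviation, with the smallest worthwhile difference, in her power calculation. Her endpoint is GFAP-positive astrocyte density. As GFAP increases with reactivity, she should budget for an independent marker before claiming altered total numbers.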